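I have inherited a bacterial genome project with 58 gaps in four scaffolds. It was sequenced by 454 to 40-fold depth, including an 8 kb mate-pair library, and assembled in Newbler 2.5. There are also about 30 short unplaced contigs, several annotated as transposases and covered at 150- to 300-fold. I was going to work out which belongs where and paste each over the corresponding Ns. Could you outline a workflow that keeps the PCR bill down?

Those deep contigs probably fill many of your gaps, but pasting them in would duplicate any overlaps, which can reach hundreds of bases. Each also pools several loci and may end in sequence from only one. Expect genuine bridges to mismatch at the tip elsewhere, so do not insist on perfect end overlaps either.

First, divide each contig's depth by 40 to estimate its copy number. Your transposases have roughly four to eight copies, so allow their reuse.

Next, run BLASTN on both strands with each flank's gap-facing kilobase against all contigs. Reasonable, though unoptimised, cutoffs are over 95% identity and an E-value under 1e-10 within the alignment. Keep properly oriented hits that lead into the gap, including those with an unaligned repeat tip. There is no established limit on tip length, so look at each and see whether it matches another gap's flank. Continue from the new contigs until you reach the opposite side.

Now comes the step that matters most. Align the path, cut off the disagreeing repeat tips, and let the unique flanks supply those bases. Call the consensus afterwards, with each overlap included once. Otherwise you will transplant DNA from elsewhere in the chromosome.

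Then check the fills:

- If a gap closes with or without the element, try the insertion first. A target-site duplication can mimic a direct join, and mapping may miss the error.
- If a fill falls one repeat short of the mate-pair estimate, link two copies with 50 Ns. Properly spaced spanning pairs demonstrate a tandem, though not its location.
- If a fill is too long, look for clipped reads from a strain lacking the insertion.
- If similar contigs have partial depth, keep both as variants. You would need more data to assign strains.

Finally, remap the pairs, review joins under about fivefold depth, and polish repeat interiors with uniquely anchored 8 kb pairs. Save PCR for ribosomal operons, long arrays of short repeats and unsequenced stretches.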